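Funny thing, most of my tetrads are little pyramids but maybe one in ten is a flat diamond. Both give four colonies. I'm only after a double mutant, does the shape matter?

No, the shape doesn't matter for your cross. Pyramids and flat diamonds are both normal ways for the four products of one meiosis to pack inside an ascus, and a pyramid can also flatten once the wall is digested. Dissect whichever is easiest to pick up.

The only thing to watch is that four loose spores or two neighboring dyads can occasionally pass for a diamond. Choose compact, isolated groups, and check that each heterozygous marker segregates 2:2 when you replica plate.

If the two genes are unlinked, a quarter of the spores should be double mutants, and about five tetrads in six will contain at least one. A dozen tetrads will usually give you both mating types. If both mutations carry the same marker, look for tetrads with two marked and two unmarked colonies, since the marked pair will be the doubles. Confirm by PCR and freeze two or three independent isolates.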